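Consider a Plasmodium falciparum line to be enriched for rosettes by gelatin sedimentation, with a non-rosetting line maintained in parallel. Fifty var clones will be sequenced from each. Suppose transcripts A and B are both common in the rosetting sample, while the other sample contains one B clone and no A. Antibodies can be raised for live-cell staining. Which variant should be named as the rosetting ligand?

Begin with sampling. A transcript at frequency p escapes n independent clones with probability (1 − p)^n. At one percent and fifty clones, that is about 60 percent. Zero versus one therefore says almost nothing.

Next, selection recovers whole cells, so it could enrich a bystander displayed alongside the adhesin. That explanation is only a possibility. What is known, from one cultured line, is that a variant like A can stain on nearly all mature infected cells while one like B mediates rosetting.

Since neither counts nor staining can decide, both variants need functional tests. Make each NTS-DBLα and its IgG. Incubate uninfected erythrocytes with 100 µg/ml protein for one hour on ice, then detect binding with that IgG by flow cytometry, including known binding and non-binding domains. Compare rosette disruption over 0.1–100 µg/ml IgG for one hour at 37°C, against irrelevant and non-immune IgG.

Antibodies to a true binder can fail to block, so retain any binder. Name the variant that passes, most firmly when both assays agree.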